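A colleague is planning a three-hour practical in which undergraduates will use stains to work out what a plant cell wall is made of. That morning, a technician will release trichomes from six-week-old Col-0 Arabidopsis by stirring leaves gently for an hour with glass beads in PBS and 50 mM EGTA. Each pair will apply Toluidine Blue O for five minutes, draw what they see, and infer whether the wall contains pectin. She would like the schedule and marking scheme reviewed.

The schedule needs one major change, because as written it would lead careful students to the wrong answer. Trichomes collected by stirring mostly look transparent or barely tinted after five minutes in this dye. The class would decide that there is little pectin, or that EGTA had extracted it. Yet the same material turns pinkish purple given about an hour. The short incubation suits trichomes knocked off by brief vortexing.

Have the students start the stain as soon as they arrive. During the wait, they should treat a separate portion with Ruthenium Red, which reddens the walls uniformly whichever way they were released. The marking scheme should reward "pectin is present" and withhold credit for "no pectin was lost," since neither stain proves that.

There are no counts behind this pattern, so the handout shouldn't promise a percentage of colored trichomes. A rehearsal with 5-minute and 60-minute samples will show the demonstrators what to expect.

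Run the practical with an hour-long stain, and have students draw their conclusions only after seeing both dyes.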